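Living samples notice how they are prepared, and their responses are easily misread as their nature. A piece of chick retina cut with corners is prone to a travelling wave of depolarisation, probably started by small injuries. Good tissue then seems to respond poorly to light.

Replating MC3T3-E1 bone precursor cells turns on a stress signal for hours, possibly through membrane tension as they flatten. Untreated cells then seem naturally stressed. The mechanisms differ, but preparation shifts the baseline in both.

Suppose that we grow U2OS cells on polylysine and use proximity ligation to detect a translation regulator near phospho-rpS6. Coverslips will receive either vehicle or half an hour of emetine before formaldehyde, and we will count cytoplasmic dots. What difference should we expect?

Again, something is done to cells while they can still react, so look for less normal function and more stress.

| Case | Provocation | Reads low | Reads high |
|---|---|---|---|
| Retina | Cutting corners | Light response | Depolarisation |
| Bone cells | Replating | Apparent drug effect | Stress signal |
| U2OS, suspected | Emetine | Dots | Phosphorylated eIF2α |

Fewer dots could thus be mistaken for weak natural binding. The last row comes from one protein in HeLa cells, and factors recruited to stalled ribosomes may behave differently.

For that protein, an elongation block is no guarantee of retention. Emetine and strong cycloheximide (200 µg/ml, one hour) lower the signal, probably through the initiation arrest that phosphorylated eIF2α marks. Mild cycloheximide (100 µg/ml, 15 minutes) preserves it. Add that mild arm, blot every condition for phosphorylated and total eIF2α, and use a treatment as a preservative only if both dots and phosphorylation resemble vehicle.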